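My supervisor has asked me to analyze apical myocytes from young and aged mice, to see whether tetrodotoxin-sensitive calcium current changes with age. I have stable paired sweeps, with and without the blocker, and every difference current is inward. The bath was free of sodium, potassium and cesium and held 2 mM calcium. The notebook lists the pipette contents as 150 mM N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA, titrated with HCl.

Could anything be leaving through the channels while calcium enters? That happens in sodium-free baths when the pipette holds Cs⁺ or K⁺, whose efflux is also blocked by tetrodotoxin and so stays in the subtraction. These pipettes held impermeant N-methyl-D-glucamine, and neither the ATP salt nor the titrant added a permeant monovalent cation.

I can therefore read the difference as calcium current. I will subtract the blocked sweeps from control, divide by each cell's capacitance, and compare the current–voltage curves between ages. The existing recordings will serve.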